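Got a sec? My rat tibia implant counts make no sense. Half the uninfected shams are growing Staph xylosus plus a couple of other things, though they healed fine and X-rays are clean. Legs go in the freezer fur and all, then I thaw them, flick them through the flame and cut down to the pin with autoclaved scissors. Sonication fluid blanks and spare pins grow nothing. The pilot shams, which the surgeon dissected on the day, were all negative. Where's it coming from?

Almost certainly the fur. S. xylosus is a common rodent skin organism, thawing spreads it over the leg, and a flick through the flame won't kill it before your scissors carry it to the pin. Your blanks never touch skin, so they'd miss this. Real low-grade infection is much less likely, given the healing, X-rays and negative pilots.

For the next batch:

1. Dissect on the day if you can. Soak the fur with 70% ethanol and peel the skin off completely, away from any flame.
2. Change gloves and instruments, strip the muscle and move the tibia to a sterile dish.
3. Pull the pin with a third sterile set, straight into sonication fluid.
4. If you must freeze, skin first and treat all groups alike, since freezing can lower counts. Thaw existing legs at 4°C, then disinfect and skin them while still partly frozen.

To confirm it, process a few shams each way and swab their fur. Matching organisms that disappear with skinning settle it. If fresh, cleanly dissected shams still grow, check surgical asepsis and get histology.

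Your infected legs probably picked up the same contaminants, so recount only the challenge strain where you can distinguish it. S. xylosus can turn mannitol salt agar yellow, so don't rely on that to separate it from S. aureus.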